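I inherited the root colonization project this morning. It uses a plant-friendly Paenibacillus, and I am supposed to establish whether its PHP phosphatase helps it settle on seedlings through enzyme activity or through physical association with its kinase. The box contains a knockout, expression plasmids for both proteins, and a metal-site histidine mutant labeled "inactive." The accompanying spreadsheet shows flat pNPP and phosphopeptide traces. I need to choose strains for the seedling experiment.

That label tells me nothing certain about the kinase. Such mutants can sometimes still dephosphorylate their partner, although the evidence is sparse, so rescue could fool me. I will build the motif III catalytic arginine-to-alanine version too, then leave each with phosphorylated kinase for two hours. On blots, I need phosphotyrosine over total kinase to hold at the untreated level while wild type lowers it. Only a stable mutant meeting that standard goes onto seedlings. I will favor physical association if it restores colonization with the kinase still hyperphosphorylated, and catalysis if it cannot rescue.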